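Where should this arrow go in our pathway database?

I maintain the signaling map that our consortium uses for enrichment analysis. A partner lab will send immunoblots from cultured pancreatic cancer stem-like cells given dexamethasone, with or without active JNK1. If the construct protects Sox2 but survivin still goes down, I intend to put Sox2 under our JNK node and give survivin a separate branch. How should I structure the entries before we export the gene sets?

Ask the lab for separate JNK1 and JNK2 knockdowns before you move survivin. They should include a nontargeting siRNA and probe the same lysates for Sox2, survivin and both kinases.

Expect Sox2 to follow JNK1 and survivin to follow JNK2, because that is how these cells divide the work. A JNK1 rescue tests only one part of your JNK node. Removing survivin on that evidence would drop a JNK-dependent protein from the set, and every later enrichment analysis would inherit the error. Inhibiting the whole family with either SP600125 or AS602801 lowers survivin in these cells without any steroid.

Keep dependence and drug mechanism as separate entries. Knocking down the glucocorticoid receptor or MKP-1 weakens dexamethasone's effect on survivin. However, MKP-1 also acts on ERK and p38, so the step from there to survivin through JNK2 should be marked as proposed. Active JNK2 during treatment is the first test to request for that arrow.

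When the knockdowns show the expected split, divide the node, place Sox2 under JNK1 and survivin under JNK2, and export both in the JNK family set.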